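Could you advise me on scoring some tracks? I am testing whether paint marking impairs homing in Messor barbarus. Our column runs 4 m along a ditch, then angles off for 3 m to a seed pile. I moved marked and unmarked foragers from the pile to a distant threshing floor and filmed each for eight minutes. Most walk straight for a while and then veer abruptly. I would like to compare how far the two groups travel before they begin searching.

Check where they go after veering, because they may be taking up the ditch's direction, even without scent or familiar scenery. Measure each ant's new heading from its turning point. Within each group, run a Rayleigh test for clustering, then see whether the mean's 95% confidence interval includes the homeward bearing along the ditch. If both hold, count that stretch as travel and test the next. Veering after only half of the 3 m does not rule out retracing. This behaviour is documented in just one other harvester species, so let your own headings decide.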